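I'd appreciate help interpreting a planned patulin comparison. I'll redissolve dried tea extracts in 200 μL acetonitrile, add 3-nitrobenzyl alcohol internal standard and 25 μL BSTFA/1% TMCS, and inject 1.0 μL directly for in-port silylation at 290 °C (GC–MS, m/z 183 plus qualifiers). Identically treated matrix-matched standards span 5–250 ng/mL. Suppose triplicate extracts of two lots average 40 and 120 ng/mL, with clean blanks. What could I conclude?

The first thing I'd weigh is whether a few seconds in the injector allow enough silylation. Patulin has one accessible hydroxyl, BSTFA with TMCS reacts readily with such groups, and the reaction can begin in the vial before being driven on at 290 °C. Conversion also needn't be complete, provided it is similar in samples and standards. To create your difference, it would have to be three times higher in one lot than in the other. That is unlikely with identical treatment, and erratic conversion would show in your calibration and replicates. The internal standard, also an alcohol, offers partial correction.

Reagent exhaustion is the other possibility. Your 25 µL of BSTFA is roughly 90 µmol, against about 0.3 nmol of patulin in the top standard, so only the matrix and water compete meaningfully. A milligram of phenolic or sugary residue carries roughly 10–30 µmol of reactive groups, and a microlitre of water is 55 µmol. A damp or heavy residue could therefore matter, but properly dried, reasonably clean extracts leave an excess. Good matrix-matched calibration and similar internal standard responses in both lots would rule out a serious shortage.

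With matching retention times and qualifier ratios, you can conclude that both extracts contain patulin and that the second has about three times as much. Both values lie well within your range and correspond to about 8 and 24 ng per extract on the 200 µL basis. Given equal tea masses and comparable recovery, the threefold difference applies to the lots too. Divide by the mass extracted and correct for recovery to report ng/g. You don't need a separate heating step.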